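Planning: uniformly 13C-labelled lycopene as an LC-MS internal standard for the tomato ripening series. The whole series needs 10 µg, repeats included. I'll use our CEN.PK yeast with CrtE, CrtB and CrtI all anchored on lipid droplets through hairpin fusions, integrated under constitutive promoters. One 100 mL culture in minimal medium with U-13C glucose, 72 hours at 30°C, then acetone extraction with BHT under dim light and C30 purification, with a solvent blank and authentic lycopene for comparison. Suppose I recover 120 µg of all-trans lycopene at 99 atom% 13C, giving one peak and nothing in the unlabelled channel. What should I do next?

That would give me twelve times what the whole series needs, repeats included. I could probably raise the titre by changing the droplet anchors or improving precursor supply, but more lycopene would buy me nothing. Even losing three quarters in handling leaves 30 µg, so only a defect in the material could justify another culture.

Is 99 atom% enough across forty carbons? The fully labelled fraction is 0.99 to the fortieth power, about 67%, with another 27% one mass unit lower. My main ion sits near m/z 576.6, forty units above native lycopene, and the tomato compound's natural isotope envelope comes nowhere near it. The unlabelled channel is empty, and the fixed share in the main ion cancels when samples and calibrators receive the same spike.

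Could the peak be something else? Beta-carotene has the same mass, but I've installed no cyclase, and the C30 comparison with authentic lycopene already addresses identity and geometry. Carbon labelling barely shifts retention, so the standard should coelute with all-trans lycopene and experience the same matrix effects. A modest error in the 120 µg figure also cancels, because the authentic calibrators set the concentration scale.

What remains is keeping it intact for the length of the series. Lycopene oxidizes and isomerizes readily in solution, and a twelvefold surplus is little protection if it all sits in one vial that I repeatedly warm and open. Dividing it into 24 portions of 5 µg would let me use a fresh one for each batch, with any single vial holding half the total requirement. That is ordinary carotenoid handling and takes less than an afternoon.

I'm confident this preparation is sufficient, so production ends here. I'll dispense it with BHT into amber vials, dry it under nitrogen and store it sealed at −80°C. Then I'll dissolve the first portion, make the calibration curve and start on the tomatoes, adding the standard at the beginning of each extraction.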